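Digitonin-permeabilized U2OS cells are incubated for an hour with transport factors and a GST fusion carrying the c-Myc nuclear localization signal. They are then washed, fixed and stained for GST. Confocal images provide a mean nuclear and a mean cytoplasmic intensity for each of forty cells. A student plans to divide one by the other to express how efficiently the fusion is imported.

Washing removes free cargo but leaves some adsorbed to cytoplasmic remnants. This adds B to the cytoplasmic intensity C, turning the desired ratio N/C into N/(C + B). Doubling the denominator halves apparent import.

To shrink B while sparing the nuclear signal N, run transport in 0.01% Triton X-100. It can slightly outperform 1% BSA, and 0.1% BSA is no assured substitute. Support is only qualitative, so compare against unblocked cells. Afterwards, confirm that nuclei exclude cargo-sized dextran and anti-PARP without further permeabilization, using 0.25% Triton as the positive control. Keep the trace detergent if they do.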